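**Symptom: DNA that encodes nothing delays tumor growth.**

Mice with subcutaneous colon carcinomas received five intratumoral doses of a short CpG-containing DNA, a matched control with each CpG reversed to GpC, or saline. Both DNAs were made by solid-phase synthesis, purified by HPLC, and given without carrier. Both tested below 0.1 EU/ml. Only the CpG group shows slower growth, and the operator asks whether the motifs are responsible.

A hasty verdict of bacterial contamination would throw away a well-controlled result. That suspicion belongs to plasmid grown in bacteria, which can apparently retain an immunostimulant despite kit purification and a negative Limulus test. Such plasmid warrants Triton X-114 extraction before its activity is assigned to CpG. These DNAs were chemically synthesized, so there was no bacterial lysate from which anything could carry over.

**Action:** Proceed with the standard interpretation.

1. Confirm from the supplier's records that the two DNAs match in length and backbone chemistry, and check that the doses were equal.
2. Compare the CpG and GpC growth curves directly, using a model that accounts for repeated measurements in each mouse. This is the decisive contrast, since saline does not control for DNA exposure.
3. Report a clear difference as CpG-dependent activity, with its confidence interval.
4. If you also want to claim that TLR9 mediates the effect, repeat the treatment in mice lacking that receptor.

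No detergent cleanup is needed.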